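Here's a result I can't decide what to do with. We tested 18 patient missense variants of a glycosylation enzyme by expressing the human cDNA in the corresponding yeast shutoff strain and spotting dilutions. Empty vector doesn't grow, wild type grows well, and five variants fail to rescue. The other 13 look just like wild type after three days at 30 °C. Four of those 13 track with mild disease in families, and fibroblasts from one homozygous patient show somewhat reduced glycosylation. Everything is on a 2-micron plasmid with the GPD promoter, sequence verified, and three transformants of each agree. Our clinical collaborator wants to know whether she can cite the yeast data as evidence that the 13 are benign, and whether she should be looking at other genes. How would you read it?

She shouldn't cite these data as evidence that the 13 are benign, and I wouldn't move to other genes on this basis. A 2-micron plasmid with the GPD promoter makes so much enzyme that a variant with a small fraction of normal activity can rescue fully. Mild disease alleles are just what this would miss, and the segregation and fibroblast results suggest that it has. The five failures do support loss of function, provided wild type and variants are compared for expression by western blot.

Move the variants to a CEN plasmid or integrate them, using the yeast gene's own promoter or the weakest one at which human wild type still rescues. Measure liquid growth rates at 30 and 37 °C after depleting the yeast enzyme, and blot for carboxypeptidase Y if this is N-glycosylation, since underglycosylation can show up despite normal growth. Include known benign and known mild pathogenic variants. Unless the assay separates those, a normal result carries little clinical weight.

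If the four still look normal, test whether wild-type cDNA corrects the patient's fibroblasts. Correction would strongly implicate this gene, while failure would justify looking elsewhere. Check patient RNA too, because cDNA constructs miss splicing defects.

For now, she can write that the 13 variants supported yeast growth when overexpressed, which does not exclude partial loss of function.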